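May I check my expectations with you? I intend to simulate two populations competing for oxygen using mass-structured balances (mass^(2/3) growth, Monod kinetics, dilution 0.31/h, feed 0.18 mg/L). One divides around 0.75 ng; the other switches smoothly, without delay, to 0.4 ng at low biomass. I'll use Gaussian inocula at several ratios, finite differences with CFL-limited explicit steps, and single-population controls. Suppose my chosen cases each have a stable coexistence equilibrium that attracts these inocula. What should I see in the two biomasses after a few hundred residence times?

If I imagine these runs giving a wrong answer despite good single-population controls, I first suspect a small numerical bias in growth. Finite differences smear the mass distribution, and the division term may not conserve mass exactly. Alone, a population absorbs that error by settling at a slightly different oxygen level, but in competition the error acts as a selective advantage. How large would it need to be? With mass^(2/3) growth, cells dividing at 0.4 ng have a specific growth rate roughly 23% above those dividing at 0.75 ng, other things being equal. A reasonably resolved grid should err by much less, so I'd expect a shifted equilibrium rather than a lost one, unless a case lies very near the edge of coexistence. Halving the mass spacing in one mixed run would show this.

Next I wonder whether the switch could keep the biomasses cycling, since the size distribution takes a few generations to adjust even without an explicit delay. But I've been given that the equilibrium is stable and attracts these inocula, which rules out sustained cycles in the equations. A smooth switch and suitably small steps give little reason for the numerics to create them.

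Could I simply stop too early? One residence time is about 3.2 hours, so 300 is about 40 days. A restoring rate of only 1% of the dilution rate would remove roughly 95% of a small displacement in that time. Only a nearly neutral case would still be drifting much.

So I expect both biomasses to level off at constant, positive values, perhaps after overshoot or damped oscillation. For each parameter case, all starting ratios should reach the same pair of values, which need not be equal. Oxygen should settle where each population's specific growth rate is 0.31 per hour, with stationary mass distributions.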